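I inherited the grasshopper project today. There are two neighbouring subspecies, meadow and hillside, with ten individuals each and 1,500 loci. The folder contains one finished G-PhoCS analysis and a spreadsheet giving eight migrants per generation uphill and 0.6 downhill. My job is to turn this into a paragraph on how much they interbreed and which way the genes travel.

Eight is well past the rough limit of one where these estimates can become unstable. Nearly panmictic grasshoppers probably preserve little directional signal, so another seed might favour downhill. I can't trust either number yet. I'll run three independent chains, keeping their Nm values (M × recipient θ / 4) separate. I also need replicated fits to matched simulations, both one-way and symmetric, to see whether direction is recoverable here. Unless both checks hold up, my paragraph will say that gene flow is high and leave its exact size and direction open.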